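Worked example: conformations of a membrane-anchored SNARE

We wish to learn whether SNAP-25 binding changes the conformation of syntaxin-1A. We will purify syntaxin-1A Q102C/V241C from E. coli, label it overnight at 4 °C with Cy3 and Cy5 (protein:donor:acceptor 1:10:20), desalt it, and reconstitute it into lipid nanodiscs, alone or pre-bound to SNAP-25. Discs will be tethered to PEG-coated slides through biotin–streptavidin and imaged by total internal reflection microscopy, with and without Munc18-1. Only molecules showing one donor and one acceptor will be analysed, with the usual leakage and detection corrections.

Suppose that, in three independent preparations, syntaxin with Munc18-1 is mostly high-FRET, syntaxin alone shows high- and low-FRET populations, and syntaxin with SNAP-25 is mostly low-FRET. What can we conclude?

Let's start with what the dyes report. Residue 102 lies in the Habc domain and residue 241 in the SNARE motif, so folding those regions together gives high FRET and separating them gives low FRET. If SNAP-25 changed nothing, we would expect the same two populations as with syntaxin alone.

Could we get low FRET without movement? A missing or bleached acceptor would do it, but we select molecules with both dyes. Nearby protein can also brighten Cy3 or restrict dye rotation, but such effects usually shift a peak modestly. They are unlikely to convert high FRET into a low state that already occurs without SNAP-25.

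Could we be measuring the wrong distance? Native syntaxin has cysteines, including two in its membrane anchor, so this construct should have the usual cysteine-free background. Two syntaxins could also share a disc, particularly in a 2:1 complex with SNAP-25. However, well-labelled pairs would usually carry more than two dyes and be excluded. Extensive stray labelling would also be unlikely to give mostly high FRET with Munc18-1, which holds syntaxin closed. That control supports our intended assignment.

We can conclude that membrane-anchored syntaxin occupies closed and open conformations, that Munc18-1 favours the closed one, and that SNAP-25 shifts it towards an open state with Habc farther from the labelled end of the SNARE motif. These distributions alone do not tell us whether SNAP-25 actively opens syntaxin or captures molecules that are already open.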